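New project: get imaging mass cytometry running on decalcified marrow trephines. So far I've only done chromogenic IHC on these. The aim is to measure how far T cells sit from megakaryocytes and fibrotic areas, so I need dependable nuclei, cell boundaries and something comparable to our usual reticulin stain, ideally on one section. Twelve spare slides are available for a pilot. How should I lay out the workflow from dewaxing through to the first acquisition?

I'd use iridium plus histone H3 for nuclei, membrane antibodies for boundaries, and collagen III as your reticulin surrogate. Keep the silver stain on an adjacent section, since its chemistry risks your epitopes and adds a heavy metal load. Silver nitrate can also form flakes with the iridium intercalator, adding false signal to your nuclear channel.

Include CD3, CD8, CD61, collagen I, and CD45, CD15 and CD71 for outlines. Check how the blocks were decalcified, because acid weakens DNA staining much more than EDTA does.

Use four slides for IHC checks of your clones, two for reticulin, four for titration and two for the final panel, including normal and fibrotic marrow.

- Bake for two hours at 60°C, dewax in fresh xylene and rehydrate.
- Retrieve in pH 9 Tris-EDTA for 30 minutes at 95°C. If bone lifts, try 80°C for about two hours.
- Block in 3% BSA for 45 minutes, then apply antibodies overnight at 4°C.
- Wash in 0.2% Triton X-100, then metal-free PBS.
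- Apply 125 µM iridium stock at 1:400 for 30 minutes, rinse in ultrapure water and air-dry.
- Acquire two or three 1 mm² regions at 1 µm, avoiding bone and crush artifact.

Compare collagen III with the adjacent reticulin before trusting it, as fine fibers may be missed. Segment megakaryocytes separately on CD61 and measure from their edges, because nuclear segmentation splits their lobes into several cells.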